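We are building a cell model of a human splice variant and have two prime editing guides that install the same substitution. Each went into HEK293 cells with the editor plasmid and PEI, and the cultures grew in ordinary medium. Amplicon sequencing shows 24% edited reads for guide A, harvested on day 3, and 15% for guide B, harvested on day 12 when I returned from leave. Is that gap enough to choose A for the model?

Choosing A now would credit the guide for a difference that harvest dates alone could produce. In unselected HEK293 cultures given PEI, the edited share tends to shrink after day 3, even when the substitution is permanent and harmless. The suspected reason is that the best-transfected cells suffer most from delivery.

A lag of d doublings changes a fraction p to p/[p + (1 − p)2^d]. Treating reads as a rough proxy for cells, a single lost doubling would take A from 24% to about 14%. Your numbers therefore cannot rank the guides.

1. Transfect both in parallel. Harvest at 72 hours and at three-day intervals until the values flatten. Compare matching days, and calculate retention as late divided by early.

2. Find out whether the variant itself slows growth. If you can sort for the edit, let sorted cells recover, then combine positives equally with negatives and, separately, with parental cells. Otherwise, use several recovered, genotyped clones, bearing in mind that clones vary. Sample every third day for twelve days. Unchanging mixtures beside a falling bulk culture implicate delivery.

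3. If you sort using a reporter, check for silencing by growing cells with and without selection for its linked marker.

4. Try milder reagents and judge them by late yield.

5. If yield is still inadequate, integrate editor and guide with piggyBac, link puromycin resistance to the editor through P2A, and maintain selection. Replace CMV with CAG, since integrated CMV can do worse than transient lipofection. Should editing stay low after a week, verify editor expression before rejecting either guide.

6. Before cloning an integrated pool, apply excision-only transposase and thymidine kinase counterselection, then verify removal by qPCR.

Support for the decline is narrow and comes from reporters, so let your time course settle whether it applies at this locus.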